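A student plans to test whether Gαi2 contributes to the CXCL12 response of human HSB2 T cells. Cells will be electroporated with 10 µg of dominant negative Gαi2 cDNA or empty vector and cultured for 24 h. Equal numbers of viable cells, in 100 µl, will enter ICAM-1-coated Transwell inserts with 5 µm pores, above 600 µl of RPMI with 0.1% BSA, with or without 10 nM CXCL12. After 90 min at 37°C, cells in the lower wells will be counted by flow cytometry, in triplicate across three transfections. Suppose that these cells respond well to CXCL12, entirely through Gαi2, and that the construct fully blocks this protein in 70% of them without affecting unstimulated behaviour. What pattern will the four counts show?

Without CXCL12, only a small background number of cells will cross the filter in 90 min. The construct does not affect unstimulated behaviour, and equal numbers of viable cells are loaded, so this background will be the same for both transfections. With CXCL12 below the filter, the empty vector cells will respond well and many more will reach the lower well.

The dominant negative culture is a mixture. In 70% of its cells Gαi2 is blocked, and since the response runs entirely through this protein, those cells will cross only at the background rate. The remaining 30% will respond normally. The population therefore keeps about 30% of the chemokine-induced increase.

Could CXCL12 be sending more cells through simply by speeding up their random movement? It could contribute, and this layout does not separate that from movement up a gradient. However, the student is asking whether Gαi2 contributes to the CXCL12 response. Either kind of movement is part of that response, and here either would depend on Gαi2 and be lost in the same blocked cells. The distinction would matter for a claim specifically about direction sensing, but it changes neither these counts nor the conclusion.

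For a rough illustration, suppose that 5% of the input crosses unstimulated and 45% of control cells cross with CXCL12. The induced increase is 40 percentage points, of which the dominant negative culture retains 12, giving 17% in total.

**The two counts without CXCL12 will be low and about equal, empty vector with CXCL12 will be highest, and dominant negative with CXCL12 will be intermediate. The increase above background will be reduced by about 70%, showing that Gαi2 contributes to the response.**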